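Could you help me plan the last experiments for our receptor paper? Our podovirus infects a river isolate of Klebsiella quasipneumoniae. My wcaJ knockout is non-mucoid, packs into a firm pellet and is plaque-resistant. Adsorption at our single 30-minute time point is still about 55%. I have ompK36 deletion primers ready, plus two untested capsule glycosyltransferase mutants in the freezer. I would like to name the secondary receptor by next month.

The standard move is to assign that 55% to another receptor and start deleting porins, but it assumes that non-mucoid cells have no capsular material. Even wcaJ knockouts can retain large polymer and adsorb most phage by an hour, while outwardly identical mutants stay near background. Start with your freezer stocks.

1. Compare all three mutants and the parent at equal density, sampling at 10, 30 and 60 minutes. Stop the parent before progeny release. Express adsorption as 100 × (1 − free titre / simultaneous cell-free titre).
2. Purify polysaccharide from about 10⁹ CFU each by hot phenol-water extraction. Inspect its size on alcian blue-stained 12% SDS-PAGE, and examine LPS by silver staining.
3. Read the results together. Rising adsorption only where large polymer survives points to that polymer. A non-binder that still has OmpK36 argues against the porin sufficing. Binding without polymer justifies your double mutant.

This pattern has not held in every lab, so establish it in your isolate. Identify any band with capsule antiserum, complement the mutants, and measure flanking gene expression.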